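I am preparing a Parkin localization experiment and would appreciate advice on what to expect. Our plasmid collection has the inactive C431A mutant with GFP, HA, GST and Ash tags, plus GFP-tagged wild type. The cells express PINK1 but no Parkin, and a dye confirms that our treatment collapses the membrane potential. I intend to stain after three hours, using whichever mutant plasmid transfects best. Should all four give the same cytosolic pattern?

No. Expect GFP- and HA-tagged C431A to remain mostly cytosolic, and the GST and Ash versions to become enriched on mitochondria. GST forms dimers and Ash forms oligomers. They let Parkin accumulate on scarce phospho-ubiquitin without generating more through its own ligase activity, probably by bringing several molecules to each site. Choosing by transfection efficiency could therefore reverse your answer.

Use HA or a monomeric GFP to ask whether recruitment needs catalysis. To demonstrate the tag effect, make matching wild types and compare both genotypes with a small tag and a self-associating one. Add A320R to the self-associating mutant, which should abolish recruitment by disrupting phospho-ubiquitin binding. Include vehicle controls, and count over 100 cells per condition in each of three experiments. A Phos-tag gel can confirm phosphorylation of the Ash fusion.

The rescue is known from overexpression in one cell line and does not establish normal kinetics or mitophagy. Keep the Ash plasmid, though, because pairing it with an E2 fused to tetrameric Azami-Green can trap transient binding as visible foci.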